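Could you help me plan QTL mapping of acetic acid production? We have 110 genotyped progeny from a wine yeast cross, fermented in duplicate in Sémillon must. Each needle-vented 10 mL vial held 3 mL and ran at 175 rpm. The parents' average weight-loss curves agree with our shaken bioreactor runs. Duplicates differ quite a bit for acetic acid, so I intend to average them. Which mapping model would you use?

Before choosing a model, phenotype again with 5 mL per vial, unshaken. Shaking adds replicate noise that hides QTLs. At 3 mL it also lifts acetic acid and acetaldehyde well beyond wine values despite matching mean CO2 curves, so your averages might map aeration response. Shaking 5 mL is no cure, since that tends to depress acetic acid.

Findings differ among laboratories, so pilot four strains in six replicates under old and new conditions. Confirm that within-strain CVs (100 × SD / mean) fall and concentrations are wine-like, then rerun the progeny and map.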